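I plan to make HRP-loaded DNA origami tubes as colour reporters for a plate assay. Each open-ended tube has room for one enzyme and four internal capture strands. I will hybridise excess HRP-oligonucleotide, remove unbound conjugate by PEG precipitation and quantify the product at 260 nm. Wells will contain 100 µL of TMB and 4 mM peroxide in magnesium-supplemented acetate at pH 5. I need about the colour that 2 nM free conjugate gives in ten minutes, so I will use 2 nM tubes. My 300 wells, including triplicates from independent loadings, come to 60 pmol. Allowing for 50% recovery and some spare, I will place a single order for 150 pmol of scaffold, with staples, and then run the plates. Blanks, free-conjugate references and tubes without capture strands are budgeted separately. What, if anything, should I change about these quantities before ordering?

The arithmetic holds: 300 wells at 0.2 pmol each take 60 pmol, and half of 150 leaves 75. But that covers me only if a tube gives at least 80% of the colour of a free conjugate. Absorbance at 260 nm counts empty tubes too, so 80% occupancy alone would use up my entire margin.

I have also treated the tube as an inert holder. With a scaffold of around 7,000 bases plus staples, 2 nM tubes bring roughly 30 µM phosphate, concentrated around the enzyme. TMB is aromatic and partly protonated at pH 5, and its blue oxidation product is positively charged. The DNA could gather substrate near HRP and help, or hold substrate and product on the walls and reduce the colour I get. It could also make the interior more acidic than the buffer. Magnesium will screen some of that charge, but I can't assume it removes the effect. I am unsure even of the direction, and a twofold difference would not surprise me.

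Simple exclusion seems unlikely, since both ends are open and TMB and peroxide are tiny. The tubes should also survive ten minutes at pH 5 with magnesium. Any activity lost by attaching the oligonucleotide is already included in my free-conjugate reference. Tubes without capture strands will reveal conjugate carried through the PEG step, but they won't tell me how an enclosed enzyme performs, and all these controls currently come after the purchase.

If each tube gives half the expected colour, I need about 4 nM and 300 pmol of scaffold, assuming the response stays linear. If enclosure helps, 150 pmol could be excessive. Picking a larger safety factor would only be another guess, whereas measuring takes a few picomoles.

I will therefore split the order, buying the staples and about 15 pmol of scaffold first. I will make two independent loadings, purify them as planned and compare 0.5, 1, 2 and 4 nM tubes with 2 nM free conjugate at ten minutes in the actual assay mixture. The matching concentration times 30 mL, divided by measured recovery and with a quarter added for spare, will set the main order.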